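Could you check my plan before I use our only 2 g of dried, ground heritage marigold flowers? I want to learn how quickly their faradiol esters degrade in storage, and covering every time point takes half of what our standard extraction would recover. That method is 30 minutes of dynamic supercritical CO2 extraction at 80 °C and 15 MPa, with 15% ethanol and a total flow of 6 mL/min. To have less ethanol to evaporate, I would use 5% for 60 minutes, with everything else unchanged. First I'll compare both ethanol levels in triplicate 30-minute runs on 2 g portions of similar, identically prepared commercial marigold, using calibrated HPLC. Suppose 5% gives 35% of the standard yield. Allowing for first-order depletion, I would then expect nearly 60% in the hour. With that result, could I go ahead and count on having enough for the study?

Your arithmetic holds for a single, uniformly accessible pool of esters. If the standard method is nearly exhaustive, taking 35% and then 35% of the remainder gives about 58%. You need 50%, so the second half hour must deliver at least 15 points against a predicted 23.

The extra time at 80 °C could destroy some esters while recovering others, but I expect that loss to be small, since there is little oxygen and dissolved material is continually swept out of the hot vessel. Commercial flowers are an imperfect substitute, though identical preparation and a comparison of relative yields remove much of that concern. Calibrated HPLC in triplicate should establish the 35% well enough.

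What that measurement cannot establish is the shape of the curve. Carbon dioxide is a fairly weak solvent at this temperature and pressure, and if solubility is limiting, extraction could continue steadily toward 70%. However, ethanol also swells plant tissue and helps release compounds held within it. With only 5%, you might quickly collect the esters exposed by grinding and then recover the rest very slowly, though results on this differ between labs. If the second half hour yielded a third as much as the first, you would finish at about 47%, short of what your time points require. Both curves can pass through exactly 35% at thirty minutes, so your replicates could agree beautifully without distinguishing them. You would need to run the commercial material for the full hour to know.

How much would you gain for that uncertainty? Taking the percentages as fractions of the pumped volume, the standard run uses 27 mL of ethanol, and yours uses 18 mL because it lasts twice as long. You would save 9 mL, a few minutes of evaporation, while giving up about two fifths of your usual yield even if the prediction held.

The longer run might provide enough, but I wouldn't count on it from that pilot. Extract the heritage flowers with the standard 15% ethanol for 30 minutes, which should give you about twice what you need.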